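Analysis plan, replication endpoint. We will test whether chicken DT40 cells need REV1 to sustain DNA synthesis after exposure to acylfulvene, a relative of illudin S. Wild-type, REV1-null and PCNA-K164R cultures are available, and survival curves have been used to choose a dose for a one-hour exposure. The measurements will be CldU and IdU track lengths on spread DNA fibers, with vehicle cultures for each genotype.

CldU will precede treatment, and IdU will follow about three hours after washout, each for 30 minutes. Acylfulvene requires activation, so immediate labeling could miss slowing that develops later. Allowing that time takes priority over obtaining joined tracks. We will therefore measure the colors independently and divide median IdU length by median CldU length, expecting about one in identically timed vehicle cultures. Because the interval comes from limited experience with illudin S in human fibroblasts, we will pilot zero, one and three hours and adopt the shortest that clearly distinguishes PCNA-K164R from wild type.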